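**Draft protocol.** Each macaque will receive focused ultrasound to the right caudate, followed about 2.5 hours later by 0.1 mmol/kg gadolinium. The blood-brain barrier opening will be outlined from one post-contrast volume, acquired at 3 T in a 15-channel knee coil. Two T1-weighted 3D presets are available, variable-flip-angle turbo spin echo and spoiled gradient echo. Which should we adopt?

**Comments.** The outline treats brightness as evidence of escape while the marker is still in the supply route. Any readout that sees both pools can credit one with the other's signal.

Spoiled gradient echo (FLASH) avoids the strong tissue contrast that can conceal openings on MPRAGE, but vessels beside the caudate stay bright and may inflate the outline. The turbo spin echo (T1-SPACE) also suppresses flowing blood, while stationary, leaked gadolinium remains bright. That makes it the better choice, although the preference rests on this mechanism, and experience differs between labs.

1. Use T1-SPACE with TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels.
2. Confirm that large vessels are dark and that the left caudate has no similar foci.
3. Inspect candidates in three planes, since slow veins can stay bright.
4. In early sessions, run both sequences in alternating order and compare contrast-to-noise ratios.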